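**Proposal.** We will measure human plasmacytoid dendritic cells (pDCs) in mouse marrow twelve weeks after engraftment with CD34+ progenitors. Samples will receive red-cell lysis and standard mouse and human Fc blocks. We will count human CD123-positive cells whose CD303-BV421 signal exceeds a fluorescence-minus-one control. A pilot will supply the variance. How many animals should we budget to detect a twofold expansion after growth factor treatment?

**Review.** The calculation rests on a count whose background is defined by leaving a reagent out. That removes its physical interactions along with its intended activity, so both get attributed to the activity. Enzymologists meet this when a reaction stops without a ubiquitin-carrying protein, yet runs with a version unable to carry anything.

Here, cells that merely hold on to antibody would pass as pDCs. You could size the experiment around the mean and variance of the wrong population, then mistake its growth for pDC expansion.

In cultures from CD34+ progenitors, CD123-intermediate cells can bind CD303 antibody nonspecifically despite a conventional Fc block, probably through CD64. A tube without that antibody cannot expose this. Human IgG combined with a commercial blocker removes nearly all such signal while sparing CD123-high cells. For engrafted marrow this is only a suspicion, so settle it before choosing animal numbers.

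Split a pilot sample, keeping the mouse block throughout. Compare your current treatment with human IgG plus TruStain FcX, initially 2.5 µL each in 50 µL, for 15 minutes at room temperature, with no wash before staining. Nonspecific intermediate staining should collapse. If it persists, check CD303 (CLEC4C) mRNA in sorted cells. Then estimate variance from the verified population.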